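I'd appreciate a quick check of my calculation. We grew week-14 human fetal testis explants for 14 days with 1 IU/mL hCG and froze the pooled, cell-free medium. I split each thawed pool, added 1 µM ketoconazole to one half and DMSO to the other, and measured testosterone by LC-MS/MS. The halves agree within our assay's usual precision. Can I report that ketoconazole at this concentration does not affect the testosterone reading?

Yes, the straightforward reading is right. An unchanged result needs caution when living explants receive ketoconazole together with hCG, because stimulation may counteract a partial block of steroid synthesis. You added the drug to cell-free medium after culture. The testosterone had already been made, and there were no Leydig cells for either compound to act on.

Finish this as an ordinary interference check. For each pool, calculate percentage bias as 100 × (ketoconazole half − DMSO half)/DMSO half. Report the mean and its confidence interval against your laboratory's acceptance limit. Confirm that internal standard response, retention time and qualifier ion ratios are comparable, and include a low-testosterone sample to cover your working range. If those pass, state that 1 µM ketoconazole does not interfere in this matrix. You have no reason to repeat the cultures without hCG.

Should you later treat living tissue, be aware that reports of masking vary from lab to lab, and check suppression with and without hCG at that stage.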